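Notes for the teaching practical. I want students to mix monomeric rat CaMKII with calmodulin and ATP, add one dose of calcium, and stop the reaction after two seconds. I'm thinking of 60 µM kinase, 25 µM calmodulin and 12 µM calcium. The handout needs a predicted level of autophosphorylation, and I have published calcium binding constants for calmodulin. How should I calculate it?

My instinct is to calculate fully loaded calmodulin at equilibrium and let only that bind kinase. But calcium is scarce and my readout is fast, and there that shortcut can predict about 100 times more autophosphorylation than kinetics that follow each lobe. My mixture's factor may differ. I need mass-action equations for zero, one or two ions per lobe, giving nine states, both free and kinase-bound, with total calcium conserved. Paired subunits will phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one loaded lobe. The handout gets that model's two-second value.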